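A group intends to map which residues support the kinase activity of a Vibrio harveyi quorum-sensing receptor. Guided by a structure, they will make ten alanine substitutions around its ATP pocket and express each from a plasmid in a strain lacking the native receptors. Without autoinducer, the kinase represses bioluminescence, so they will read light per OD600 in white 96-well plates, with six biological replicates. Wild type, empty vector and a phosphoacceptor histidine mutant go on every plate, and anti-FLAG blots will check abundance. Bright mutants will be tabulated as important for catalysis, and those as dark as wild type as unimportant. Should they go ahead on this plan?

A bright mutant and a dark mutant carry different amounts of information in this assay. Light lies several steps downstream of the receptor, through LuxU, LuxO, the small regulatory RNAs and LuxR. Once enough LuxO is phosphorylated to repress the pathway, additional kinase activity makes the cells little darker.

Several alternative explanations are already covered. Removing the native receptors eliminates their competing input, the empty vector and histidine mutant define the bright state, and the blots expose substitutions that merely reduce abundance. Endogenous autoinducer could switch the receptor off, but that would be evident as a wild type that failed to repress. Normalization and controls on every plate handle ordinary growth and plate effects.

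The unresolved difference is between plasmid expression and the amount of receptor needed for repression. If the plasmid supplies a large excess, a mutant retaining only a small fraction of normal activity could still be as dark as wild type. Its blot would look normal, and six replicates would agree closely. The controls mark full activity and no activity, without showing where between them light begins to rise. Residues that contribute substantially to catalysis could consequently be tabulated as unimportant. Saturation is not certain, but nothing in the plan excludes it, and half of the intended classification depends on its absence.

Bright mutants are easier to interpret. At normal abundance they show a loss of net kinase output, which is plausibly catalytic given their position around the ATP pocket, although misfolding or a shift toward phosphatase activity remains possible.

The group should make the ten substitutions, but first titrate wild-type expression from an adjustable promoter, following both light and FLAG signal. If a modest reduction from the planned level raises light, the assay is sensitive enough and the screen can proceed at that level. If cells stay dark over a large reduction, the mutants should be compared at matched abundance near the point where wild type just represses, and only those still dark there should be listed as having no detectable defect.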